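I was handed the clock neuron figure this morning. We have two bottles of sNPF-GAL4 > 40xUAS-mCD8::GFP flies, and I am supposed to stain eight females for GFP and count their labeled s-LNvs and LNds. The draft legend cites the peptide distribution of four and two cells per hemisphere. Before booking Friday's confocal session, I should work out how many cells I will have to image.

My best estimate is about zero. Multiplying out the peptide map gives 96 cells, but this driver rarely labels those neurons detectably, even with stained 40xUAS GFP. Males would probably give under 0.5 of each type per hemisphere. The evidence is thin and covers one line, so Friday becomes a pilot of each sex. I will fix around ZT20, find the cells with Timeless and PDF, and then score GFP, using mushroom bodies as my staining control. If the clock cells are blank, the figure needs another driver.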